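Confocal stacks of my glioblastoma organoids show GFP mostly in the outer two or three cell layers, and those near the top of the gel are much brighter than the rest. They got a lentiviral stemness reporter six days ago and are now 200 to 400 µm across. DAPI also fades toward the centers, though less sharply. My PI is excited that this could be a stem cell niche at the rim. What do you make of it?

My bet is uneven transduction plus optical attenuation. Lentivirus mostly reaches the outer cells of intact organoids and penetrates gel poorly, which would explain both the rim and the brighter organoids on top. The fading DAPI suggests light loss or limited dye penetration contributes too. Glioblastoma organoids can have stem-rich rims, but these images can't establish that.

The quickest check is to cryosection some and stain for GFP, SOX2, OLIG2 and cleaved caspase-3. If GFP evens out, it was optics. If it stays peripheral while stem markers extend inward, suspect delivery. A constitutive reporter delivered identically should then give the same rim.

For the real test, transduce dissociated cells with a reporter carrying a constitutive second color, regrow them, and compare the ratio across sections. A persistent rim would justify limiting dilution assays on sorted cells.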